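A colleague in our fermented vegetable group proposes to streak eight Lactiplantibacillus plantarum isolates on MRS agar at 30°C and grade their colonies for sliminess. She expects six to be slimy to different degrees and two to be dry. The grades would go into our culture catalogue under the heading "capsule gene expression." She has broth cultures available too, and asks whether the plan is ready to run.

The heading promises expression, but the grades describe slime. Among E. coli K-12 mutants selected for poor pelleting, grown in LB with glycerol at 30°C, the slimiest expresses its capsule genes least in broth. That is unsettled for her species, but a similar mismatch would mislabel the catalogue. She should confirm that cells pellet before discarding any liquid, then measure a capsule transcript by quantitative reverse-transcription PCR in MRS at 30°C. Compare only slimy isolates, since dry ones can create false agreement. If the orders match, use the grades as a rough guide. Otherwise, catalogue the transcript ranking.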